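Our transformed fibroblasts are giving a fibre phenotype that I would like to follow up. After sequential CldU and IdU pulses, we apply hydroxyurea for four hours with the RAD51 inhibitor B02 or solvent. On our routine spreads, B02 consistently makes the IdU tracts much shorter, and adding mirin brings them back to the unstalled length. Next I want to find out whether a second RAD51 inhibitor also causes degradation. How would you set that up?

Your routine spreads already detect the event you want to reproduce. Tracts can only lose their stain where no labelled strand remains, so the shortening shows that inhibiting RAD51 in these cells allows both to be removed.

I would add an S1 nuclease step if resection were leaving one strand behind to keep the fibres looking complete. Impaired RAD52, or exposed nascent DNA without any shortening, would raise that possibility. You describe neither, so carry on with the same protocol.

Choose a few concentrations of the second compound that suppress damage-induced RAD51 foci. Add it only after labelling, together with hydroxyurea, so that slower synthesis during the pulses cannot explain short tracts. Run each concentration with and without 50 µM mirin, alongside solvent, unstalled cells and B02 as your positive control.

Measure IdU in two-colour fibres without knowing the sample identities, and compare medians over at least three independent repeats. If the second compound also produces shortening that mirin prevents, you have good support for RAD51 shielding these forks from MRE11.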